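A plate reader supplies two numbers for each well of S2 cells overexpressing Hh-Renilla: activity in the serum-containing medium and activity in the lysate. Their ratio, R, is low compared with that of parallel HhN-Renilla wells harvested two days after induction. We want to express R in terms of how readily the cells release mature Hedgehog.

Let S be secreted protein, M mature cellular protein and P precursor. Assuming equal luminescence and release of mature protein only, R = S/(M + P). With f = M/(M + P), measured by blotting lysates, R = f × S/M. Thus a lysate containing half precursor halves apparent release, independently of anchoring.

Converting P to M consumes cholesterol, which S2 cells cannot make and serum may undersupply. Therefore, give both cultures 1× water-dispersible cholesterol before and during expression. If it was limiting, f and R rise for Hh, while HhN, needing no cleavage, gains nothing. Estimate S/M as R/f.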